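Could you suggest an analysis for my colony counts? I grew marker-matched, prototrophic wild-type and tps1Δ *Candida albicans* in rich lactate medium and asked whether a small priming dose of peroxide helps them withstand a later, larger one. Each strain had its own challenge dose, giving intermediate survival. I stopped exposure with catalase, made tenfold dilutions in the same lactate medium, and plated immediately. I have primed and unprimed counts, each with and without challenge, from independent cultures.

Most people would begin by dividing each challenged count by its unchallenged partner, and that is the right plan for your data.

It would be unsafe had you diluted into PBS, which can kill this mutant, apparently by hypoosmotic shock. Priming or injury could change the size of that loss, so the control might not cancel it. Your dilution tubes held the medium the cells were already growing in. They met no such osmotic drop, and you have no need to repeat the work in sorbitol.

1. Convert the counts to colony-forming units per ml, using the dilution and volume plated.
2. Calculate survival separately for primed and unprimed samples, each against its own unchallenged control.
3. For each culture, divide primed survival by unprimed survival. A value above one indicates protection.
4. Average the logarithms of those values across cultures and give a confidence interval for each strain.

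Report whether priming helps each strain at its stated dose. Because the doses differ, avoid ranking the strains by their raw survival percentages.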